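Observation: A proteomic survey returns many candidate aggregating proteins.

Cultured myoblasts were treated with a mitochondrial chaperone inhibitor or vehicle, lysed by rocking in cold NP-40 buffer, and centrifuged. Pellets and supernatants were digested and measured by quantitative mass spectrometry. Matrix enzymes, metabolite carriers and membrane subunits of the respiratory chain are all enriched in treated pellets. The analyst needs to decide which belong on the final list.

Possible cause: The list may mix resistant aggregates with proteins that were simply harder to extract. A mass spectrometer measures whatever sedimented, just as a blot does, and stricter statistical cutoffs cannot separate the two. Integral membrane proteins deserve the most caution.

Remedy: Prepare matched lysates again and divide them before fractionation. Sonicate one set in the NP-40 buffer, initially with eight 5-second pulses on ice. Any sonication during pellet digestion comes too late. Centrifuge both sets identically and compute pellet/(pellet + supernatant) for each protein, scaling intensities to the proportion of each fraction analyzed. Avoid normalizing pellets and supernatants to equal totals. Verify that a known aggregate remains insoluble in treated cells and that SOD2 and VDAC are extracted.

Decision: List proteins whose treatment-dependent excess survives as supported aggregates. List those released as detergent-insoluble but sonication-sensitive, a group that may include weak assemblies. Few proteins have been characterized this way, so classify each from its own paired values instead of discounting all membrane hits.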